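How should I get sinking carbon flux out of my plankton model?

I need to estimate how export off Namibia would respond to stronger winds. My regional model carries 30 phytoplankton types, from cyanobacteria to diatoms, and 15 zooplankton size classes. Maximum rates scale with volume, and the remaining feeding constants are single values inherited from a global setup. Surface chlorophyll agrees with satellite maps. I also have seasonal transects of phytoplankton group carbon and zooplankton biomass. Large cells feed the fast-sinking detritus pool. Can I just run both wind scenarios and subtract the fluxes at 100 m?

Give each grazer a feeding threshold that increases with its volume, and check the resulting community before running either scenario.

Your export depends on which cells hold the carbon. If all grazers ease off at the same low food concentration, that refuge probably overprotects tiny cells, which already compete best for nutrients. Diatoms can end up the scarcest group, even in upwelled water, while chlorophyll looks fine. Your fast-sinking pool would then be undersupplied.

1. For each grazer, calculate available food, F, by summing all prey carbon weighted by size preference.
2. Assign the threshold T = a·V^0.27 in mmol C/m³, where V is grazer volume in µm³. Begin with a = 0.012.
3. Take the food above that threshold, X = max(F − T, 0).
4. Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C. Split it among prey by their contributions to F.
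5. Repeat with a = 0.025, which favors bigger plankton, and with one common threshold as a control. Change nothing else.
6. Choose a against your transects, using group biomass from coast to offshore, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. The lower value is closer to the few feeding measurements available, but the higher may fit that ratio better.

Step 2 matters most, so settle it before other tuning. Moving a common threshold up or down, or broadening prey preferences, is unlikely to bring diatoms back.

Support for this scaling is limited to one untuned regional model, and it awaits experimental confirmation. You may lose some zooplankton classes, and the biggest diatoms may still die out. Prey switching and other mortality terms remain untested alternatives. Run your wind scenarios with both values of a to see how much the export change depends on that choice.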